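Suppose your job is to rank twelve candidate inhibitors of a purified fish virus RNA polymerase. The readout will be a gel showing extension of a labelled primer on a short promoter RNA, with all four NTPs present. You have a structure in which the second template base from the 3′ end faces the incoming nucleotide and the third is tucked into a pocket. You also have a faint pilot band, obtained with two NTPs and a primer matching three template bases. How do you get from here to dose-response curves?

Most people would add another matching base to strengthen that band. But this protein fixes the template's position, and your primer already overshoots base 2, which occupies the incoming nucleotide site, +1. Supply the NTP matching that base and extension may vanish, probably through competition, without any unprimed RNA appearing. You would have nothing to inhibit. So end the primer opposite base 2. The evidence is narrow, so compare both primers without that NTP, if the template allows, then with it, then with all four. Titrate inhibitors only once the complete mix works.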